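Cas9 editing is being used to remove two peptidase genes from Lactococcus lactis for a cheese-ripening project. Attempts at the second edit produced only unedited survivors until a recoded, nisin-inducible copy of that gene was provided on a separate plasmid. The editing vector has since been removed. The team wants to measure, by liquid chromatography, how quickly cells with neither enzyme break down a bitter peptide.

Consider what produces an edited colony:

expected colonies = cells transformed × probability of repair × probability of outgrowth.

A zero count cannot tell you which factor was small. Even poor outgrowth describes cells recovering from electroporation and DNA cutting. An established mutant faces neither stress, so it may no longer need the supplied gene. Meanwhile, enzyme made without nisin would keep digesting peptide.

It follows that plasmid loss is worth testing directly. Save a stock, then subculture several lines daily in rich broth lacking nisin and antibiotic. Pick the first drug-sensitive colonies and check them by PCR, including primers within the recoded copy.

All these clones inherit any mutation acquired during editing, so their agreement cannot exclude suppression. Compare genomes from the original, complemented and cured strains. If another gene has changed, resupply it and verify expression; poorer growth suggests suppression. Also test whether disrupting it alone changes digestion.

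Run the chromatography and growth curves on plasmid-free strains without additives. If no healthy, unsuppressed clone emerges, withdraw nisin from the carrier instead and quantify the remaining enzyme.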